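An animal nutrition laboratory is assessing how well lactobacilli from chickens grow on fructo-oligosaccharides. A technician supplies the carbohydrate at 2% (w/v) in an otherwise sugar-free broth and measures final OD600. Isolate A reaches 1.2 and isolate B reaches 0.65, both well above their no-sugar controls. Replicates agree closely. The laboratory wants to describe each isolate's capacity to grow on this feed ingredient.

1. What would a quick verdict that B has half of A's capacity get wrong?

It would treat yield at one concentration as maximum yield. Biomass can rise and then fall with increasing oligosaccharide, and the loss at 2% can approach half. That could account for most or all of this gap.

2. What should the technician do before grading them?

She should grow both at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with equal inocula and broth strength, plus no-sugar and lactose controls. After following biological triplicates for roughly three days, she should plot blank-corrected final OD against concentration and confirm each peak in a fresh experiment. Her report should give both peaks, their concentrations and the fraction missed by the original screen, 1 − (OD at 2% / peak OD).

3. Could she skip this by blaming acid or doubling B's reading?

No. A simple acid ceiling predicts a flat yield as sugar increases, which one concentration cannot show. Nor is there a general correction factor. Support for the decline is slim and concerns another organism and sugar, so only her own curves can settle it.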